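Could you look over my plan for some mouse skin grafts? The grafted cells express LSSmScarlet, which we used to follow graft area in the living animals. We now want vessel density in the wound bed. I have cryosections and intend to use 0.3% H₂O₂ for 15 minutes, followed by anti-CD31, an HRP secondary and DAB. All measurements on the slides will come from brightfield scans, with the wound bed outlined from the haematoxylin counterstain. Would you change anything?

Go ahead as planned. That peroxide treatment can abolish LSSmScarlet fluorescence, which matters when cells must be identified by their native signal after staining. Your fluorescence measurements were made in the living animals, and these slides will be read entirely in brightfield, so nothing depends on the protein still glowing. Keep the block, because blood in a wound bed can produce misleading DAB deposits. Follow it with your serum block, antibodies, DAB and counterstain. Include a section without primary antibody, and keep development time the same across grafts.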